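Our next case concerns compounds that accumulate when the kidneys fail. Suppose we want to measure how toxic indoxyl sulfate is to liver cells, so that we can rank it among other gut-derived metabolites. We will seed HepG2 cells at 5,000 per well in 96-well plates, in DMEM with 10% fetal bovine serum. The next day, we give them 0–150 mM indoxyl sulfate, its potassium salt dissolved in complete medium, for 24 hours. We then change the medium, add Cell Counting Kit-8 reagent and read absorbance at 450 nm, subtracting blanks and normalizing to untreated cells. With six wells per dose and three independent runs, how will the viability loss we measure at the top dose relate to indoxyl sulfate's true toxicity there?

Let's write down what the top well contains. With 150 mM of the salt, we add 150 mM potassium to a medium that normally has about 5 mM. We also add roughly 300 mOsm/kg, nearly doubling the osmolality. Our untreated cells experience neither change.

Is that enough to matter? A few millimolar of extra salt would be tolerated, but a day at around 600 mOsm/kg shrinks cells, arrests growth and can kill many of them, while the potassium depolarizes their membranes. Even a harmless anion would give us a large fall in signal. We might also worry about the compound reacting with the assay reagent, but changing the medium makes that minor.

So our measured loss will overstate the toxicity of indoxyl sulfate itself, and much or most of it could be a salt effect. We should run matched potassium chloride at each dose, plus mannitol at matched osmolality. If those controls also wipe out the signal, the top dose tells us nothing specific, and subtraction will not rescue it. For ranking, we should stay at a few millimolar or below, which already covers the roughly 0.1 to 0.5 mM found in kidney failure.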